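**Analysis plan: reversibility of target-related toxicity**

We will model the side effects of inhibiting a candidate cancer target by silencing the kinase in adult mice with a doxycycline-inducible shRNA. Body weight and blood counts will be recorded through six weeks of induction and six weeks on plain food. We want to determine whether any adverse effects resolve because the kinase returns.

Scoring every rebound as kinase-driven would confuse protein return with doxycycline removal. Frataxin knockdown mice can recover weight after withdrawal while several tissues remain severely deficient. That finding varies between labs and is untested for this target, so we will blot marrow, gut and other affected tissues at first improvement against continued-knockdown and wild-type controls. We will also restore the kinase with an shRNA-resistant transgene during uninterrupted dosing. Our primary contrast will be transgene versus empty vector on doxycycline, with withdrawal reported as a secondary comparison.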